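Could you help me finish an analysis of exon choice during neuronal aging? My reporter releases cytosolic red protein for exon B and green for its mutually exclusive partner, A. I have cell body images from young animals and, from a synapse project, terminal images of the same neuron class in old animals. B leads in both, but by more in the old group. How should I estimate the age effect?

Collect matching compartments at both ages first. Terminals can favor the dominant exon more than somata do, which could mimic aging. This is known for only one gene in larval fly motor neurons, so check your system.

Add a construct with the fluorophores reversed. For each age and compartment, calculate B:A as sqrt(R1 × R2), where R1 is the original's red/green and R2 is the reversed construct's green/red. Compare ages within compartments. If terminals lean further toward B with both constructs, the shift follows the exon. If they are always redder, suspect color.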